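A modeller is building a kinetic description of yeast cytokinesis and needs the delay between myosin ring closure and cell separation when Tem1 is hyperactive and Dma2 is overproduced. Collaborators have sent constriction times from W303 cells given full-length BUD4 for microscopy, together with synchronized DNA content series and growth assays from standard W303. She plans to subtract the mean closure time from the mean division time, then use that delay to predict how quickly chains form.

A cell contributes to the returning 1C peak only after it has physically separated, so ring closure alone does not guarantee that signal. For BUD4 allele b, write D(b) = C(b) × S(b). Here D is the fraction of starting cells that divide within the observation window, C is the fraction that constrict, and S is the fraction of those that then separate.

Subtracting times across the two stocks assumes that these steps are independent of b. They are not. Under excess Dma2, hyperactive Tem1 restores septin clearance and proliferation with either allele, but timely division only with W303's native truncation. With full-length Bud4, C can be high while S stays low. Her subtraction would assign a short delay to cells that largely remain joined.

She therefore needs control, defect, suppressor and combined strains with each allele, identically tagged and synchronized. After confirming the defect in both sets, she should obtain clearance, constriction, division and growth separately, counting two new 1C cells as one division. She can then fit each allele's delay, allowing for cells that never separate during sampling. The mechanism is unknown, so neither fit should be transferred to other backgrounds untested.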